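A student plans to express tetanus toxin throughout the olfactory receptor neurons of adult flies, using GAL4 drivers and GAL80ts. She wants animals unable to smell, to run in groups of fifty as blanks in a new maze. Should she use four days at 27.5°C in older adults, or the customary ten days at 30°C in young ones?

Long, intense treatment can injure its target cells, and that misleads whenever the result is credited to a subtler change. Thus mouse hypothalamic neurons deprived of inhibition for weeks can die, so that obesity blamed on their signalling may reflect their loss. Tetanus toxin likewise damages olfactory axons, especially in young, strongly induced flies, and would confound a measurement of glomerular size.

This student, however, needs only an absence of smell. A broken axon delivers no more odor information than a silenced one, so injury may well occur without changing her answer. The milder schedule would protect anatomy that she will never measure. She should use the customary ten days at 30°C.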